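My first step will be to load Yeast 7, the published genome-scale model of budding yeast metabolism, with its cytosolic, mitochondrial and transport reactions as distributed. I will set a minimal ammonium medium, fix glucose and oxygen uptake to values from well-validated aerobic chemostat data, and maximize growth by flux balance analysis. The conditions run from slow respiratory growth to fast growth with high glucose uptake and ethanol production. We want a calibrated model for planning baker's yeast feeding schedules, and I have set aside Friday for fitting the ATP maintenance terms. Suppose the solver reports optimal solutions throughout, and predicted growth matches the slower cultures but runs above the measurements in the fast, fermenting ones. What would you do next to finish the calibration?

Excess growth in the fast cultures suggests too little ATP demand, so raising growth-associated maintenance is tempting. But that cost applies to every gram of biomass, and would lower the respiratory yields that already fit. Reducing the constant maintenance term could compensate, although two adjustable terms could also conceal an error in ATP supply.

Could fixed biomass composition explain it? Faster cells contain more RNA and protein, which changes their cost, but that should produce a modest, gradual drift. Would an error in ATP supply have shown in the slow cultures? Not necessarily, because I fix both glucose and oxygen. When little is secreted, carbon and electron balances already cap biomass near its measured value, however much ATP is available. Fermenting cultures give up carbon as ethanol to obtain energy, so spurious ATP there would let the model turn some of that carbon into extra growth.

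The distributed network could contain such a source. If a metabolite leaves the mitochondrion with a proton and returns without one, the cycle drives ATP synthase for free. It satisfies mass balance, so the solver would still report an optimum.

I would look for such a loop before fitting anything, regarding it as a strong suspicion that still needs confirming. In the worst condition, hold growth at its optimum, minimize total absolute flux, and trace internal fluxes far above glucose uptake. Block only reactions that lack support in their proteins' known functions, and rerun every condition after each change. Then use Friday to fit maintenance to whatever discrepancy remains.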